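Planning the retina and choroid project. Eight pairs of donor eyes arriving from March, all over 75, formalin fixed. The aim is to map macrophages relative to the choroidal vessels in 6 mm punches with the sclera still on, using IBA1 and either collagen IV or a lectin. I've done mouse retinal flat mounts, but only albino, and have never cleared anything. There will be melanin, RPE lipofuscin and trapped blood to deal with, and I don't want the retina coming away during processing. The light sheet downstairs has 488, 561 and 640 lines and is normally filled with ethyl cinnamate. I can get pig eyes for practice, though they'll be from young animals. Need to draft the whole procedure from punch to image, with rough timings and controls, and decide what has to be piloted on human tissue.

I'll use peroxide bleaching, iDISCO-style staining and ethyl cinnamate, allowing about four weeks.

On day one I'll punch from the retinal side, leave a little vitreous and support the stack in 2% agarose inside a mesh cassette. After washing overnight, I'll dehydrate through methanol, delipidate overnight in 2:1 dichloromethane and methanol, and rehydrate. Bleaching starts at 3% peroxide in PBS at 55°C, checked every 30 minutes until pale tan, probably several hours. This also reduces blood colour. If bubbles lift the retina, I'll bleach cold over several days.

Then come two days each of permeabilising and blocking, seven in primaries and five in secondaries at 37°C, starting around 1:250 and 1:500, with two days of washes after each. IBA1 goes in 640 and collagen IV in 561, leaving 488 to identify lipofuscin. UEA-I lectin is better if collagen IV highlights too many empty capillary sleeves. Two days of graded ethanol and two in ethyl cinnamate precede imaging, retina facing the objective, at about 2 µm steps.

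Pig eyes will teach me handling and melanin bleaching. Lipofuscin, epitope survival, retrieval, UEA-I and retinal attachment need piloting on spare punches from the first donor. Controls are unstained and secondary-only punches, plus bleached and unbleached sections. If lipofuscin mimics macrophages, I'll try 10 mM copper sulfate in 50 mM ammonium acetate, pH 5, for three hours after bleaching, then wash overnight in PBS. It goes before staining because it can dim bound dyes. Results vary between labs, so I'll compare cleared punches with and without it. If the retina keeps detaching, I'll process it separately.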